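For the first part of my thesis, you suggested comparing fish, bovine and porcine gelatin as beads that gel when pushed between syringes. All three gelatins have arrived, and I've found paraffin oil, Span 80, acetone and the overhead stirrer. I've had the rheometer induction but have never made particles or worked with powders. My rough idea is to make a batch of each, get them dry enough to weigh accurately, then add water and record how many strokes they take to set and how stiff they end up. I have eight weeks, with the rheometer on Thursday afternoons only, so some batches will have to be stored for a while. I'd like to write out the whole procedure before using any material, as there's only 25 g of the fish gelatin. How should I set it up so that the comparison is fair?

Match bead size, drying and moisture across the gelatins, since any of them could swamp the species difference.

1. Record each Bloom strength and type. Cold-water fish gelatin may dissolve at room temperature, so first check that 2 mL of a 20% solution sets.
2. Practise with porcine for two weeks, then make three 5 g batches of each, in mixed order.
3. Dissolve each in 45 mL of water at 50 °C. Pour into 250 mL of equally warm oil with 1% Span 80, stirring at about 600 rpm for 15 minutes.
4. Stir on ice for an hour, add 150 mL of cold acetone in a fume hood, filter and wash three times with acetone.
5. Air dry thin layers to stable mass, allowing 24 hours at 25 °C and about 25% humidity. Avoid oven or vacuum drying, since even unheated high vacuum can slow wetting and so delay setting. Sieve to one fraction, perhaps 50 to 100 µm.
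6. Seal, and schedule batches to be equally old on their Thursday. Before testing, check that a 20 µL water drop soaks in within about a second.
7. Dry a spare 200 mg at 105 °C overnight to correct your weights for moisture.
8. Mix 2 mL at 20% solids in triplicate, fixing the connector, temperature, trapped air, stroke rate and definition of set.
9. Measure storage modulus at 1 Hz and 1% strain, five minutes after a fixed stroke count.

If any wets slowly, also test all three with an hour in water before mixing, to separate wetting from gelling. If the fish needs chilling, test all three cold. Keep week eight for repeats.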